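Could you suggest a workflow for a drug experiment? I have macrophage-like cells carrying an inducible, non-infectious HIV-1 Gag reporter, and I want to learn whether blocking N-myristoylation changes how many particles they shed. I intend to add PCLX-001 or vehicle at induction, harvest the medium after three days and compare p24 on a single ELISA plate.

Base your answer on pelleted Gag. ELISA counts soluble antigen as well as particles, and in Gag–GFP THP-1 macrophages this drug roughly triples supernatant p24 while particle release drops below detection. Your plate could therefore point the wrong way.

Clear the medium at 3,000 g for 10 minutes, then ultracentrifuge it through 20% sucrose (SW 55 Ti, 35,000 rpm, 1 hour, 4°C). Blot equal shares of the pellets for Gag, including a treated sample spiked with vehicle supernatant to confirm recovery. Judge shedding by comparing the treated and vehicle bands.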